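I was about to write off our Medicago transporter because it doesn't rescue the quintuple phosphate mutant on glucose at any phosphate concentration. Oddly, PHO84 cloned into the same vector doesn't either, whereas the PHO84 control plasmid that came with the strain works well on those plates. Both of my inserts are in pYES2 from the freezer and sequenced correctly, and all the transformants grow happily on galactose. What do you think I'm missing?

The catch is that pYES2 expresses inserts from the GAL1 promoter, which glucose represses. Neither of your genes is switched on in the test plates, while the supplied PHO84 control presumably has its native or a constitutive promoter. Your Medicago transporter hasn't really been tested yet, so don't write it off.

Growth on galactose tells you nothing about the inserts either. The usual quintuple mutant, EY917, is kept alive by its own GAL1-driven PHO84, so even empty vector grows there. That also means you can't simply move the assay to galactose.

Here is what I'd do:

1. Move both inserts into a vector with a constitutive promoter, such as p426GPD or pDR196. Both use URA3, like pYES2. The supplied control's backbone is another option if its map shows a suitable promoter.

2. Transform them alongside the new empty vector and the supplied control, recovering on selective galactose medium with plenty of phosphate.

3. Grow three transformants of each to mid-log phase, wash twice and starve in phosphate-free glucose medium for four to six hours. This reduces background growth from stored phosphate and leftover Pho84.

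4. Spot tenfold dilutions from OD600 1 onto glucose plates with 0.1, 1 and 10 mM phosphate at about pH 5.5, plus a galactose plate as a loading control. Incubate at 30°C for up to a week, since plant transporters often rescue more slowly than PHO84.

Your recloned PHO84 is the deciding control. If it now rescues, the promoter was the problem and the Medicago result becomes meaningful. If only the Medicago gene still fails, try pH 4.5 and 6.5, and check its localisation with a GFP fusion. Also repeat the series, including zero phosphate, with 1 mM glycerol-3-phosphate, which supports basal growth and may let a weak transporter show a phosphate-dependent advantage over empty vector. Some real plant transporters never complement yeast, so try oocyte uptake before dropping it.

If you'd rather avoid recloning, your existing constructs can be tested on galactose in a strain without the GAL-driven rescue, such as a pho84 mutant that uses galactose, although background uptake will be higher.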